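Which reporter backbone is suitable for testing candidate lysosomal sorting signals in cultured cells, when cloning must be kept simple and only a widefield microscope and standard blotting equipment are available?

Use Tac (human CD25) in a standard vector such as pcDNA3.1. It normally reaches the surface, has good ectodomain antibodies, and accepts candidate cytoplasmic signals as annealed oligos. Preserve each motif's native spacing from the membrane and C terminus. Keep the basic residues just after Tac's transmembrane helix, since they help seat it and losing them may cause ER retention that hides a working signal.

1. Compare candidates with unmodified Tac and Tac carrying the LAMP1 tail, keeping expression low to avoid saturating sorting.
2. At 24 hours, compare surface and total staining, and costain for endogenous LAMP2 in flat cells such as HeLa or COS-7.
3. Blot after four to six hours with or without 100 nM bafilomycin A1. Accumulation supports lysosomal degradation.

Leupeptin pretreatment helps preserve the lysosomal signal for imaging. CD8 alpha is a good alternative if your signal normally functions in a dimer.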